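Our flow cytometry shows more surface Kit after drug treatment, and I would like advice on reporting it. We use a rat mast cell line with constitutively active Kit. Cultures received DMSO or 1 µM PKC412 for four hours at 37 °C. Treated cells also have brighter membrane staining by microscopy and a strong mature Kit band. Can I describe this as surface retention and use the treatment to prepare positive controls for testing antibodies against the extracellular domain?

Yes, that interpretation is sound, and the treatment suits your purpose.

The troublesome case is trying to retain active mutant Kit with a clathrin inhibitor alone. The receptor then appears to switch to raft-dependent uptake and is degraded within about three hours. That calls for 50 µM Pitstop 2 plus 1 µg/mL filipin. Findings are inconsistent across laboratories, so you would have to verify surface localisation and preservation of mature Kit in your own line.

You used PKC412, which inhibits the kinase activity that drives Kit's internalisation. You have not blocked clathrin while leaving the receptor active, so the cause of that diversion is absent. Surface retention is the expected response, and your microscopy and blot agree with it. Filipin is unnecessary.

Prepare your controls in the ordinary way:

1. Split a healthy culture into two portions at equal density.
2. Give one 1 µM PKC412 and the other matching DMSO for four hours at 37 °C. Some lines need up to 24 hours, but yours already responds.
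3. Chill the cells and wash them in cold staining buffer.
4. Block Fc receptors, since mast cells can bind antibodies through them.
5. Stain equal numbers of intact cells on ice with each candidate antibody. Include your established Kit antibody and suitable negative controls.
6. Wash, add a viability dye, and acquire live single cells with identical settings.
7. Subtract background from each median fluorescence and compare treated with vehicle cells. Repeat with independent cultures.

Report that kinase inhibition retained Kit at the surface, giving the concentration and duration. PKC412 also shuts off Kit signalling, so these cells cannot tell you what an active receptor does at the plasma membrane. Testing antibody binding does not require kinase activity, so you can go ahead.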